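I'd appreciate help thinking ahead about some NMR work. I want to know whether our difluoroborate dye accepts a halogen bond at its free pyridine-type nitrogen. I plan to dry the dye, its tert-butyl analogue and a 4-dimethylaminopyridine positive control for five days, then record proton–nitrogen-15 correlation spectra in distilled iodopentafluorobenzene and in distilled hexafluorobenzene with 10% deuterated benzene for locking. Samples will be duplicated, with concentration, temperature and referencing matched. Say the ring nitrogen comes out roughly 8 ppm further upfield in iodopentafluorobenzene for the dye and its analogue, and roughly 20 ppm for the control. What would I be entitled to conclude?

You could conclude, with good confidence, that the dye accepts a halogen bond from iodopentafluorobenzene at its free ring nitrogen, and that the tert-butyl analogue does too.

The direction is right. Engaging the lone pair of a pyridine-type nitrogen shields it. As rough benchmarks, protonation moves it about 100 ppm upfield and a strong hydrogen bond about 20 ppm, so 8 ppm fits a weak, rapidly exchanging contact with iodine. The larger shift for 4-dimethylaminopyridine is what a much better acceptor should give.

With a flat dye in an electron-poor aromatic solvent, it is natural to ask whether stacking and ring currents could produce the shift instead. They are too small. A ring current changes the local field by the same number of ppm for any nucleus at a given position, and for a stacked neighbour that is roughly 1–2 ppm at most. This is conspicuous in a proton spectrum but well short of your nitrogen shift. Moreover, hexafluorobenzene also stacks readily, so most of that contribution, along with the general effect of a fluorinated aromatic medium, cancels in the comparison. Stacking would have to be drastically different in the two solvents to explain 8 ppm, whereas the iodine offers a direct route to the lone pair. Similar shifts with and without a bulky tert-butyl group fit that picture too. Your drying, distillation and matched referencing make water, acid or an instrumental offset unlikely explanations.

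The shift is an average over bound and free molecules, so it reflects both the fraction bound and the shift of the complex, and the ratio of 8 to 20 is not a ratio of binding constants. You can report that both compounds act as halogen-bond acceptors at the ring nitrogen in solution, with similar responses that are smaller than that of 4-dimethylaminopyridine.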